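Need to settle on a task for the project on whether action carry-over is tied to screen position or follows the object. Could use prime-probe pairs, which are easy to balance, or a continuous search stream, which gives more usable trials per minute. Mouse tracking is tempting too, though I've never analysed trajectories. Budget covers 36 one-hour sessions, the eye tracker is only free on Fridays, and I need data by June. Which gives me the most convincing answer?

I'd use prime-probe pairs with keypresses. You need to move an object between one response and the next, and pairs let you balance that cleanly.

1. Show two outlined objects on opposite sides of fixation, and present a target in one for a left/right discrimination.
2. Remove the target and rotate the empty objects smoothly for about 500 ms. A 180 degree rotation pits the old object against the old position. Include stationary trials to confirm the basic effect, and 90 degree rotations to test the object at a fresh position, with equal delays.
3. Probe either object, crossed with response repetition or change. The test is where the repetition benefit is larger.
4. Aim for about 600 pairs, giving 50 per cell. Spend four sessions piloting and 32 on the study, which gives 80% power for a within-person effect of about 0.5 SD.
5. Test all week, using Friday participants to verify fixation. With gaze fixed, screen and retinal position coincide, which is fine for this question.

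Keep your conclusion to immediate carry-over, since priming that looks position-specific one trial back may reach other positions from two or more trials back. A continuous stream, analysed over about eight lags, is better if you mainly care how carry-over decays or whether it spreads. Mouse tracking suits questions about competition during the movement, but I wouldn't learn it against a June deadline.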